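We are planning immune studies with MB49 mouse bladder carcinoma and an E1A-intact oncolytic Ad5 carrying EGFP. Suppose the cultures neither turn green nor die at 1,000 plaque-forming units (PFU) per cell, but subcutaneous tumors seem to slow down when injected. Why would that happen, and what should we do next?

That combination is known in B16 melanoma with the ZD55 backbone. Cultures have essentially no EGFP or killing and no detectable hexon, but they do express E1A and put more MHC I and CD80 on their surface. Injected subcutaneous tumors respond strongly, and the response needs CD8 T cells. It is much weaker in nude mice and in uninjected distant tumors.

The reason for the darkness is unsettled. Infection may stop after the early genes. Alternatively, very few tumor cells may be entered, with viral activity in host cells driving the response. MB49 needs its own evidence, so I would do the following.

Most importantly, test the slowdown in a small controlled pilot. Use immunocompetent mice, wait until tumors are about 80 mm³, and inject 7.5 × 10^8 PFU in 50 μL into each tumor daily for five days. Give controls vehicle on the same schedule. This takes animals, won't reveal which cells are entered, and hasn't been weighed against other approaches to model selection. It does address your question, whereas E1A and the surface markers aren't proven indicators of response.

If you also need viral genes expressed in MB49 itself, blot for E1A a day or two after 1,000 PFU per cell. Alongside it, load uninfected cells, cells washed and harvested right after adding virus, and an infected permissive human line such as A375.

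New E1A means the reporter missed some entry and MB49 is still a candidate. It won't choose between the two explanations above. If only the human cells are positive, find a different line for expression work, although a little entry or a response in mice could still occur. If the controls don't work, run it again.

If the virus-treated tumors respond relative to vehicle, keep MB49 for your immune studies.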